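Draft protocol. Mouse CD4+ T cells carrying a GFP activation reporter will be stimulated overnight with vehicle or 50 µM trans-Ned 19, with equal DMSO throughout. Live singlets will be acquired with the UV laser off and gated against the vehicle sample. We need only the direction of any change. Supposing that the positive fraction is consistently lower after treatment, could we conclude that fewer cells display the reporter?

Comments. Solvent toxicity is the usual objection, but both arms receive the same DMSO.

More to the point, a fluorescent treatment is being judged by fluorescence, and a detector credits all the light in its channel to the target. Some plant flavonols make fluorescent parasites seem to survive treatment, probably because compound held in the host cells glows too. Trans-Ned 19 can likewise brighten the GFP channel without UV excitation, so a claimed increase would need gates set on GFP-negative cells given each dose.

Your supposed result, however, is a decrease. Added light can only carry cells upward across the gate, so it could shrink a real fall but cannot create one. The conclusion would stand.

1. Keep the vehicle gate for both arms.
2. Compare positive fractions across independent cultures.
3. Report that treatment lowers the frequency of reporter-positive cells.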